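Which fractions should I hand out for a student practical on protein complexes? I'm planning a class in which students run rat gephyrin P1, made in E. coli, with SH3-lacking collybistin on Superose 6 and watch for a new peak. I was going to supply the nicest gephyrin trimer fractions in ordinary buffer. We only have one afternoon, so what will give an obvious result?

Those trimers won't show a complex without lipid. Save the earlier gephyrin fractions, around an apparent 1.2 MDa, because these higher oligomers do assemble. Folch brain lipids get trimers working too, but oligomers plus lipid give the biggest peak.

Have students mix 1.5 nmol each of gephyrin, collybistin and Folch fraction I (in dodecyl maltoside micelles) in 90 µL. After 30 minutes on ice, run at 4°C with 0.01% of that detergent. Include lipid-matched single proteins, and confirm both bands in the void by gel. Hand out the higher oligomers with Folch.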